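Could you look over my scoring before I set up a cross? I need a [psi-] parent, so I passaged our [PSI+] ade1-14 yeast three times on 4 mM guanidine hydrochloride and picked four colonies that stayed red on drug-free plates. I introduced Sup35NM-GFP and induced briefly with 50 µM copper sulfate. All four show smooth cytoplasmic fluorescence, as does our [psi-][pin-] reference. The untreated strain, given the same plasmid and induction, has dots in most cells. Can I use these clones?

Most people would start by reading smooth fluorescence as [psi-], and here that reading is right.

It becomes unsafe when Sup35NM is tagged with mCherry. That fusion often looks diffuse even in [PSI+] cells, probably because it is cut into fluorescent pieces that stay soluble. Your tag is GFP, and the dots in your untreated strain show that it reveals existing aggregates under your conditions. You have no reason to change reporters or look for fragments on a gel.

Finish the scoring as usual. For each clone and both controls, divide the number of cells with dots by the number of fluorescent cells examined. Keep any rings or rods in a separate tally, because they suggest newly formed aggregates. Record clones that match the negative reference as [psi-]. Their stable red color already supplies independent confirmation, since it shows that suppression of ade1-14 was lost after curing.

Then freeze the clones from your uninduced plates, choose one, and set up the cross.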